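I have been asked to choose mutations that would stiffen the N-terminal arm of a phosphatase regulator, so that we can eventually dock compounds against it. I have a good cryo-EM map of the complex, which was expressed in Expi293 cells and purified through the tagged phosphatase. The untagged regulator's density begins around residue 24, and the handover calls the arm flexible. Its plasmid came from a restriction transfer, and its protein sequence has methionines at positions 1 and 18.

Every mutation I might propose assumes that the arm is present. Missing density cannot distinguish mobile residues from absent ones. Bases carried over ahead of the start codon might favor methionine 18, removing 17 × 0.11, or about 1.9 kDa, while leaving a complex that assembles and images well. Evidence for that mechanism is thin, so I need to test our material.

I will reclone without any inherited bases, using a primer with only a clamp, cloning site, Kozak element and the native coding start. Residue two stays unchanged, and the terminus stays untagged. I will also make a deliberate residue-18 start and sequence both from promoter through downstream junction.

Then I will run both complexes beside the microscopy sample on a gel resolving 1–2 kDa. A doublet or comigration with the deletion sends the sample to mass spectrometry. I will also compare specific activity and ligand response with those of the deletion complex and free phosphatase.

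Mutation design waits for a verified arm. If it was absent, we need a new map first.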